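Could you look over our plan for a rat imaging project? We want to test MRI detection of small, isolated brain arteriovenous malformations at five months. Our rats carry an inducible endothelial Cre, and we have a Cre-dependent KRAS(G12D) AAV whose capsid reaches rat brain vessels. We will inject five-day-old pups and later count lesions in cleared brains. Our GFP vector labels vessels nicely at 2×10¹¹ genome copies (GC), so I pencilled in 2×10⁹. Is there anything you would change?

Your starting figure comes from GFP labelling, where success means reaching many cells. Isolated malformations require only a handful of initiating events per brain, so a hundredfold reduction may still be far too little.

For scale, in P5 Cdh5-CreERT2 mice given Cre-dependent AAV-PHP.V1-KRAS(G12D), about 3×10⁷ GC yields two or so lesions and permits adulthood. At 1×10⁹ GC, expect close to 60 and poorer survival. Those figures are provisional even in mice and cannot be carried over to your rats.

Build your own calibration. Try widely spaced doses, perhaps 1×10⁷, 1×10⁸ and 1×10⁹ GC, beginning at the bottom and holding age and tamoxifen constant. Dilute serially in PBS with 0.001% Pluronic F-68. Count across whole brains and monitor welfare closely.

From a group with countable lesions, estimate new dose = pilot dose × desired count/observed mean count. Then verify spacing and five-month survival at that dose. Dozens of lesions or deaths near weaning call for at least a tenfold cut. Budget for some lesion-free rats as well.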